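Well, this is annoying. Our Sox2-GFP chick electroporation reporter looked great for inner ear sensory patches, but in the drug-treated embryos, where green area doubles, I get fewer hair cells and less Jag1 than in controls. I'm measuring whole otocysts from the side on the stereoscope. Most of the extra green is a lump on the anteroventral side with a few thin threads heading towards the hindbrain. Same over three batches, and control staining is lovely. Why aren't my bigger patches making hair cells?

The extra green is most likely neurons. An anteroventral lump with threads running towards the hindbrain fits the statoacoustic ganglion and its axons. Its neuroblasts come from Sox2-positive otic epithelium and keep GFP after they delaminate, so a side view merges them with the patches. With less Jag1 and fewer hair cells, your true sensory patches may actually be smaller.

My best bet is that the drug pushes progenitors towards neurons at the expense of sensory cells. Reduced Notch signalling would fit, since it releases neurogenesis and weakens Jag1-dependent prosensory maintenance. Alternatively, neuroblasts may be dividing or surviving more while the drug separately harms the epithelium, or development may be delayed.

The quickest test is to section embryos you already have, transversely at about 12 to 14 µm, and stain for GFP with Islet1 or NeuroD, plus TuJ1. Stain adjacent sections for Sox2 and Jag1. Green cells outside the epithelium with neuronal markers and TuJ1-positive threads would confirm the ganglion. Position matters, because Islet1 also appears in sensory epithelium. If the lump proves to be epithelial and Sox2-positive, look instead for stalled differentiation by allowing another day or two after washout.

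For the next batch, co-electroporate a ubiquitous red marker to control for uptake, and use sections or confocal stacks to measure ganglion volume and the epithelial Sox2/Jag1 domain separately. Count hair cells per patch and per unit sensory area, which distinguishes smaller patches from poor differentiation. Match embryos by stage, and use the unelectroporated ear to check that the ganglion enlarges there too.

Collect some embryos around E3 to E4 as well. More NeuroD-positive cells within the epithelium would support a fate shift, whereas more EdU or less cleaved caspase-3 in the ganglion would point to growth or survival. Hes5 in situ will test the Notch idea. If you want to study the sensory effect alone, try starting the drug after peak neurogenesis.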